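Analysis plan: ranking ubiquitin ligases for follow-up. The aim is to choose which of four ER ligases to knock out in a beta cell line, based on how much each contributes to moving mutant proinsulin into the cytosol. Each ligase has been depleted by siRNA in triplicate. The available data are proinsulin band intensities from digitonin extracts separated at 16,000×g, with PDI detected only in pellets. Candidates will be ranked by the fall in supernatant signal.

These intensities arise from everything left suspended at 16,000×g, including proinsulin inside transport vesicles, which ER-resident PDI can miss. They are upper bounds on extracted free protein, and a knockdown that alters trafficking could change the ranking.

We will therefore clear fresh extracts at 100,000×g for 30 minutes at 4°C, confirm removal of ERGIC-53, and verify that trypsin digests the remaining proinsulin without detergent. Ranking will use final supernatant / (final supernatant + both pellets), corrected for cell equivalents. Because the vesicle share is poorly characterized, we will measure it for every knockdown.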